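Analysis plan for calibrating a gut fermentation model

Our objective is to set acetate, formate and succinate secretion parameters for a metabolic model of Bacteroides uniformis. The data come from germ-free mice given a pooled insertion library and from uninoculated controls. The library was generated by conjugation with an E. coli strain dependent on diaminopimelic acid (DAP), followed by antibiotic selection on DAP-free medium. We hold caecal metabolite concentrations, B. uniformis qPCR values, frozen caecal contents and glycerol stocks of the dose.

Fitting will begin only after we establish which organisms were present. Donor cells can outlast DAP withdrawal and multiply in germ-free mice. Our qPCR would overlook them, and the model would absorb their production of all three acids into the B. uniformis parameters.

1. We will culture the stored dose aerobically with and without DAP. Zero colonies from N library cells will bound the culturable donor fraction in that stock at about 3/N, with 95% confidence.
2. Regardless of that result, every animal will undergo shotgun taxonomic profiling, alongside germ-free material, extraction blanks and a donor-spiked sample. Donor-specific markers and culture will verify E. coli signals.
3. Each species' load will equal its genome-size-corrected share of bacterial reads multiplied by total cells per gram from flow cytometry.
4. If only B. uniformis is detected, we will fit the model and state the detection limit. Otherwise, we will label the data a mixed exposure, report both loads and obtain single-species parameters from a donor-free repeat. A lack of correlation between donor load and the acids will not waive that repeat.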